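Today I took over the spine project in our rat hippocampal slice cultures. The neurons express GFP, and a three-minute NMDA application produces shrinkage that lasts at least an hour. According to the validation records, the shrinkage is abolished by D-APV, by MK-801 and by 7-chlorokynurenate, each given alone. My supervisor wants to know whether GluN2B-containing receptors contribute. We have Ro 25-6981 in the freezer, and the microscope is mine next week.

My first question is whether a drug that reduces current can reach the signal I am studying. Ro 25-6981 misleads when agonist binding to GluN2B drives shrinkage without ion flow, as happens in acute slices from young mice. In that case I would need a glutamate-site competitor such as conantokin-G. The sign of that mechanism is shrinkage that survives pore block and glycine-site block.

Our shrinkage survives neither. These cultures need conducting receptors, so reducing current through GluN2B is a sensible test. I will use the Ro 25-6981.

1. I will divide sister cultures between vehicle and 1 µM Ro 25-6981, starting with eight or nine rats and adjusting for the variance in our records.
2. I will pretreat for 40 minutes and keep the drug in the bath throughout, since its block develops slowly.
3. I will select about 15 spines across several dendritic segments and acquire stacks every 4 minutes during a 30-minute baseline.
4. I will apply our established NMDA dose for 3 minutes and continue imaging for an hour. Keeping the induction unchanged means that the earlier blocker controls still apply.
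5. I will calculate F/F₀, where F is integrated spine fluorescence after background subtraction and brightness correction, and F₀ is its baseline average. Any run with more than 7% fitted baseline drift will be dropped.
6. I will compare treatments at 50–60 minutes, pairing cultures by donor and counting each rat once.

Less shrinkage in the drug would support a contribution from GluN2B-containing receptors. If nothing changes, I will check that our stock inhibits isolated NMDA receptor responses. With an active stock, I would conclude that the Ro-sensitive portion of the current is unnecessary under these conditions, remembering that mixed GluN2A/GluN2B receptors are only partly inhibited.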